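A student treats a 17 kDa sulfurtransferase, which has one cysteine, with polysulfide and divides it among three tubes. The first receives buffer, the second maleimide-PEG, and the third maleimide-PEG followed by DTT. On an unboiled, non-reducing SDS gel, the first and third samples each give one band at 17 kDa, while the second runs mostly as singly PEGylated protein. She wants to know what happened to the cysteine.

The reading follows from what each starting form would produce.

1. A plain thiol binds maleimide through a thioether, which DTT cannot cleave. Its shift would persist.
2. A persulfide binds through its outer sulfur. DTT cuts the sulfur-sulfur bond, so its shift would disappear.
3. Two subunits joined by a sulfur bridge can separate during labeling and acquire PEG that DTT also removes. Even a completely dimeric sample can therefore imitate the second case.

Reversibility excludes the first form but cannot separate the other two. They differ before labeling, so the deciding quantity is dimer intensity divided by dimer plus monomer intensity in an unlabeled aliquot.

Here the buffer tube is that aliquot. It runs at 17 kDa with nothing at 34 kDa, so there was no detectable dimer for labeling to break. A lone cysteine also rules out an intramolecular bridge.

The usual reading stands, and she can report support for a persulfide or longer sulfur chain. To count the sulfurs, she can measure intact mass after iodoacetamide treatment. A trapped persulfide adds 89 Da, and each further sulfur adds 32 Da.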